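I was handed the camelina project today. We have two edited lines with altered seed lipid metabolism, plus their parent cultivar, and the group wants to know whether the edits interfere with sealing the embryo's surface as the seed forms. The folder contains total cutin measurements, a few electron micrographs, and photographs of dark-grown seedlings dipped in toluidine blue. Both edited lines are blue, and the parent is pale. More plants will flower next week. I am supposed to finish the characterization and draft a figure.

What do those photographs actually tell me? They show leakage after germination and days of rapid stretching. A cuticle that worked in the seed and gave way later would produce the same picture. Cutin totals and micrographs cannot settle it, because both can look normal on a leaky surface. I need to put the dye on the embryos themselves.

My biggest decision is their age. In Arabidopsis, the cuticle looks continuous at heart stage, yet normal embryos only start keeping dye out around mid torpedo and tighten further afterwards. If I harvest early, everything will be blue, or a slow line will look defective. I want embryos that fill the seed and have not dried.

I cannot assume that Arabidopsis timing or stain exposure suits camelina, so this is my order of work:

1. I will tag flowers as they open and stain a series of parental embryo ages to find when full-sized ones exclude dye. Deliberately nicked embryos will show whether uptake is visible.
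2. I will harvest all three lines together at that age and confirm that their stages match.
3. I will free many embryos with fine forceps under the dissecting microscope, reject injured ones, and carry the others in small baskets.
4. Each basket will get one minute in 0.05% (w/v) toluidine blue with 0.4% (v/v) Tween 20, then five generous tap-water rinses.
5. I will photograph dyed and undyed samples of each line and score frequency and area of staining, listing misshapen embryos separately. A true defect might show in only about half.

If the parent stains, I will revisit staging and my dissection. If only the edited embryos stain, the seedlings become supporting evidence for an embryonic defect. If all stay pale, the barrier probably fails later. Either way, my legend should say that this is a visual test with one hydrophilic dye.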